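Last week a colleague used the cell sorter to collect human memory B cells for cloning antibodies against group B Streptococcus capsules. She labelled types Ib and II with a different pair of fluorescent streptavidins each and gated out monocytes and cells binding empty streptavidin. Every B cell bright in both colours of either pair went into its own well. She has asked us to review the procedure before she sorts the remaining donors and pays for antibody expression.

Add unlabelled anti-Siglec-9 at 10 µg/mL before the probes. These capsules carry sialic acid, which some B cells apparently bind through Siglecs, whatever antibody they make. Such cells pass her monocyte, decoy and two-colour gates, so some wells may yield irrelevant antibodies. She should then sort only cells showing their serotype's two colours and neither of the others, recording cross-reactive cells separately. Support for the block is limited, so she should first compare blocked and unblocked halves of one sample, looking for fewer cross-reactive cells and preserved single-serotype populations.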